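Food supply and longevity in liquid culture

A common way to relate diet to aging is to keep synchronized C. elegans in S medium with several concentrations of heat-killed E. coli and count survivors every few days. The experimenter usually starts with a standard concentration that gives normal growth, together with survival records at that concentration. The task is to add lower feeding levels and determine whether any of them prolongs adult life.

The most important decision is when the lower ration begins. By default, keep all animals on the established ration through larval development, then wash and redistribute them as young adults.

The reason is that heated food can leave larvae almost no margin, probably because heat destroys essential nutrients. Live bacteria may be diluted some 30- to 40-fold before larvae arrest as dauers, whereas a twofold dilution of heat-killed bacteria can be enough. Normal growth at full strength gives no warning, and scoring the few larvae that escape arrest biases the survival curve.

These figures rest on limited evidence, so calibrate locally whenever larvae themselves must be restricted. Hold heating temperature, heating time, storage and worm density constant. Rear hatchlings at 200, 100, 75, 50 and 25 percent of standard, with matching live-food controls, and record the adult fraction each day for a week. Identify dauers by their survival in 1 percent SDS. Use only levels at which almost every animal matures, verify adulthood before scoring survival, and repeat the calibration for each batch.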